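The usual buffer for T7 RNA polymerase has a pH of about 7.5 to 8. Newly found polymerases are often screened in it, yet some work best near 6.5 and make little RNA under the standard conditions. A useful enzyme can thus finish near the bottom of the list. More generally, holding a condition constant rewards the candidates that were already comfortable with it.

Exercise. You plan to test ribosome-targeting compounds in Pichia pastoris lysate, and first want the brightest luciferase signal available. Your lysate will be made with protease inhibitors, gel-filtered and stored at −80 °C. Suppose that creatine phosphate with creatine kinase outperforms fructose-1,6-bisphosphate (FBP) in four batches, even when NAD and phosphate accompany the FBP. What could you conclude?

Solution. You could conclude that creatine phosphate is better in gel-filtered lysate, but all four batches would share that treatment, just as all the polymerases share one pH. Creatine phosphate, like T7, is well served, since its kinase is supplied. FBP matches the acid-loving enzyme: it relies on glycolysis, and gel filtration probably removes small molecules that glycolysis requires. Calling it inferior could cost you your brightest assay.

The supplements do not close the question. The lost components are unknown, and NAD and phosphate apparently do not replace them. Prepare lysate again without gel filtration or dialysis, and desalt only part. Compare both sources in both parts, starting at 20 mM with 35% lysate, and include no-template controls. No analogy gives the size of the change, but in crude Pichia lysate FBP can yield about twice as much as creatine phosphate, an estimate with little replication. Tune each source separately, and test NAD before including it, since it can reduce crude yields.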